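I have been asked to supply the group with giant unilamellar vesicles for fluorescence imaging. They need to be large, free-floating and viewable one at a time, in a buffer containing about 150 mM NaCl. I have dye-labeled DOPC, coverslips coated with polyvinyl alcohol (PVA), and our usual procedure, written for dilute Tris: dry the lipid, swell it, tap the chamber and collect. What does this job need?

The salt changes my plan. In dilute Tris, vesicles grow as separate spheres that a tap sets free. In saline they grow as crowded hemispheres attached to the PVA, and the same tap would give me tightly packed clusters. Sonicating would only leave me with smaller vesicles carrying tubules and debris.

So I need sparse growth and a gentle flow for harvesting. I will spread about 1.3 µg of lipid per cm² evenly. The volume in µl is 1.3 times the area in cm², divided by the stock concentration in mg/ml. After at least two hours under vacuum, I will swell the film in 1 ml of buffer for about an hour at room temperature. Then, without tapping, I will gently pipette 200 µl up and down just above the surface. A cut tip will carry the vesicles to a chamber pretreated for five minutes with 3 mg/ml beta-casein.

There I want to see clean, single vesicles of roughly 10–100 µm. The load rests on qualitative imaging, so I will lower it if clusters appear.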